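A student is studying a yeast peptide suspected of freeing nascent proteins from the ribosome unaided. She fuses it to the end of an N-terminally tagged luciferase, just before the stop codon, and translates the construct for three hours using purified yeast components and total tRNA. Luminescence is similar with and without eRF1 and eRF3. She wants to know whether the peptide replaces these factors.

Question 1. The usual reading equates retained activity with factor independence, but an ordinary stop codon can give the same result. Why?

Answer. With no release factor competing, a mismatched aminoacyl-tRNA probably gets accepted sooner or later. The ribosome travels on to another stop or the end of the RNA, and the elongated enzyme may still emit light. Poor recycling may also hold back the complete reaction. Dependence is then visible mainly in the length of the protein.

Question 2. What experiment should she run?

Answer. Above all, she should blot for the tag, comparing her fusion with an ordinary-stop reporter in the same mixture, with and without factors. She picks the gel by allowing 0.11 kDa for each codon up to the next in-frame stop or the transcript end. Each reaction supplies both a blot sample and an activity reading, and an elongation factor omission marks true loss of synthesis.

She searches whole lanes for upshifted bands, enlarging weak reactions and removing any tagged elongation factor that warps them. RNase A distinguishes peptidyl-tRNA, whose shift disappears, from probable extensions, whose shift stays. That test needs a neutral-pH gel and a known stalling construct.

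Activities belong on a linear scale. To detect a small difference with 80% power at 5% significance, she needs roughly 16 × (pilot standard deviation / difference)² independent reactions per group.

Question 3. What must hold before she claims independence?

Answer. Without factors, the ordinary stop must yield longer products, confirmed with a second protein, while her fusion yields free protein of normal size. She must also blot reaction-sized amounts of every cell-derived component for both factors, against standards reaching about 2% of the working dose.

Support for this behavior comes from one human system whose magnesium level may favor errors, and other groups' findings vary. Yeast components, briefer reactions or more accurate decoding could behave differently, which her ordinary-stop control lets her check.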